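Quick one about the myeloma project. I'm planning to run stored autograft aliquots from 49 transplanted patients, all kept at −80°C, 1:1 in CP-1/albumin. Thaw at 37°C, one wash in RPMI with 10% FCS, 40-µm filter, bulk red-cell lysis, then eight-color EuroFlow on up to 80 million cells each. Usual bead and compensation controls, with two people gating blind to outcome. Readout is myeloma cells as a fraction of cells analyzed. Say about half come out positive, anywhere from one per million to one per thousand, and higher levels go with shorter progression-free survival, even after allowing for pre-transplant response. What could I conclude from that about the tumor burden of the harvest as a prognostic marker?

Your cytometer will count intact cells with an aberrant plasma-cell phenotype, relative to whatever else survives processing, so storage could affect both halves of that fraction. Thawing can kill plasma cells and dim CD138, while loss of granulocytes shrinks the denominator. Roughly, I'd allow for shifts of up to a fewfold, but your positives span a thousandfold. A shared loss would preserve their ranking, and uneven losses would usually weaken an association. To create one, damage would have to track outcome, which is unlikely with a common protocol unless storage time stands in for treatment era. A look at levels against harvest date would cover that.

What else could give the signal? Normal plasma cells and sticky dead cells are the candidates, but the panel distinguishes myeloma through several surface markers together with light-chain restriction, and CD38 helps when CD138 fades. If there were no myeloma cells, you would expect polyclonal plasma cells and scattered debris, with no coherent clonal populations reaching one per thousand and tracking progression. At one per million, 20 million analyzed cells give about 20 events, so your input allows for substantial losses. Smaller samples will need their own stated detection limits.

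You could reasonably conclude that higher myeloma burden in the harvest, measured in stored aliquots, is a prognostic marker for shorter progression-free survival in this cohort, adding information beyond conventional pre-transplant response. With 49 patients, the effect size and any cutoff would need validation, and the absolute levels may differ from those in fresh material. The result wouldn't show that reinfused cells cause relapse or that purging would help, since a contaminated harvest may simply reflect more disease remaining in the patient. It would be prognostic in either case.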